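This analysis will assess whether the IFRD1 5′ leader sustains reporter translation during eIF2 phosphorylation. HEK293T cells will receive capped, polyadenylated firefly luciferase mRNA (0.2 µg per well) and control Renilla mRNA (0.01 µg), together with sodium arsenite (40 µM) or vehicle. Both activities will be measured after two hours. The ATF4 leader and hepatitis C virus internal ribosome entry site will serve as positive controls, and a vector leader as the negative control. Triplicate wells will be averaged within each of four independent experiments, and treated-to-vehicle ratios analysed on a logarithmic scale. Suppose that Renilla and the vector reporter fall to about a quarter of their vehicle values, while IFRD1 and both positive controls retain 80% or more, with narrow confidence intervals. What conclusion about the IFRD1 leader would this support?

The main thing to weigh is that arsenite does more than activate HRI and phosphorylate eIF2. It reacts with protein thiols, activates stress kinases and can alter mTOR signalling. For those effects to overturn your reading, they would have to cause most of the fourfold repression while sparing IFRD1, ATF4 and the HCV element. General toxicity, poorer RNA delivery or luciferase damage cannot readily do that, because your vector reporter makes the same firefly enzyme, and Renilla falls in the very wells where IFRD1 holds up. Inhibition of cap recognition could spare HCV, but would not readily explain protection of the capped, scanning-dependent ATF4 reporter. Two mechanistically different positive controls both resisting is the pattern expected from ternary complex limitation, which is a well-established response to arsenite at this sort of dose and duration.

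I also considered whether luciferase made before the stress took hold could masquerade as resistance. Because RNA and arsenite go in together, there is no pre-existing enzyme, and the fall to a quarter in your controls shows that repression covers most of the productive period. IFRD1 would need a radically different expression time course to retain 80% this way. Likewise, a leader-specific change in RNA stability would need to supply roughly threefold more output within two hours, which is unlikely. Using mRNA also removes transcription and splicing as explanations.

You can conclude that the IFRD1 5′ leader is sufficient to sustain reporter translation during arsenite stress that phosphorylates eIF2, giving at least about 3.2-fold protection relative to the vector leader. Describe this as resistance, since retaining 80% does not demonstrate induction. A phospho-eIF2α blot would document the stress in your cells. Claims about an upstream open reading frame or the endogenous transcript would need further experiments, but your stated conclusion stands.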